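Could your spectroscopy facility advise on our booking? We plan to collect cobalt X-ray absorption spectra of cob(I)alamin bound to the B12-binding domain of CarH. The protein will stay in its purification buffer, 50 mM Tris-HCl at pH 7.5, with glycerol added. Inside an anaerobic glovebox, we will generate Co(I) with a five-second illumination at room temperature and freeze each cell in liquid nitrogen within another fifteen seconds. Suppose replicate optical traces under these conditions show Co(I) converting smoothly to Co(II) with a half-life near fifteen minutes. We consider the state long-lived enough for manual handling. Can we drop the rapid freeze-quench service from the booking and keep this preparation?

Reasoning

The spectrum will represent Co(I) if illumination makes that state, it survives handling, and it persists through freezing and measurement. Handling is easy to quantify. With a fifteen-minute half-life, twenty seconds costs about 1.5 percent of the Co(I), and even a full minute costs under five percent. Such losses are around or below what fitting an absorption edge can usually resolve. The smooth replicate traces give no hint of a fast phase that quicker freezing would rescue.

Cooling could change the chemistry, since Tris has a strongly temperature-dependent pKa. Its pH rises as it cools, however, which should disfavor proton-driven oxidation of Co(I), and the reaction slows at the same time. Glycerol also limits ice formation and the concentration of solutes. Oxygen is controlled by the glovebox, and any residual contribution is already included in the measured lifetime. Once the sample is at liquid nitrogen temperature, further thermal oxidation should be negligible.

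Incomplete photolysis could matter in a concentrated sample, but the optical traces are stated to show Co(I) under these conditions, and faster freezing would not improve the yield anyway. In the beam, the usual concern for cobalt complexes is photoreduction. Co(I) is already the most reduced accessible cobalamin state, and the routine comparison of successive cryogenic scans should reveal changes in any minor oxidized fraction.

None of these risks gives a good reason to need millisecond trapping. With high confidence, given the stated kinetics, the rapid freeze-quench service can be dropped and the preparation kept as planned.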